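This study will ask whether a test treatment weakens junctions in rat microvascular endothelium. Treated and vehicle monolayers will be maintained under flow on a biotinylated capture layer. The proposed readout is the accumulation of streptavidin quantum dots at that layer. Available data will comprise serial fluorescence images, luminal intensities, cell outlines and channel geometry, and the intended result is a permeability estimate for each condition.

**Primary outcome.** Junctions will be assessed from FITC-avidin permeability and deposit location. Dots are unsuitable for this purpose because, although larger, they show approximately four times avidin's apparent permeability in unstimulated monolayers. High dot signal can occur with or without real leak. This is known for one dot formulation in these cells without fluid flow across the wall, so we will compare the tracers in our vehicle channels.

**Acquisition.** Cell-free channels will first be used to verify proportional fluorescence and surplus binding sites. Avidin, dots and, if a larger protein is needed, phycoerythrin-NeutrAvidin will be run independently, each at 0.09 µM in Ringer's solution supplemented with 1% albumin. After recording luminal intensity, we will image the layer at 2-minute intervals for 20 minutes during short tracer-free flushes.

**Calculation.** The fitted accumulation slope will be divided by luminal intensity and multiplied by the ratio of channel volume to wall area.

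**Localization.** Following baseline measurement, 10 nM platelet-activating factor will provide a leaking reference. Overlays should then place avidin on junctions, the larger protein at three-cell corners and dots across cell bodies. Barely visible protein deposits beforehand are normal.

**Dot results.** These will appear separately as apparent permeability, because the images cannot distinguish crossing from adhesion or intracellular retention. Any claim of crossing will require an additional unstimulated, dot-perfused channel. It will be flushed with excess free biotin and imaged before and after protease-free removal of intact cells, with dot-free background subtracted. Stains must confirm membrane removal and coating retention, and dots bound in a cell-free biotinylated channel must tolerate the same procedure. Departing signal will count as cell-associated. Only residual signal will enter a crossing estimate, with no route assigned.

**Decision rule.** We will conclude that treatment weakens junctions if avidin accumulates faster along cell borders than it does with vehicle.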